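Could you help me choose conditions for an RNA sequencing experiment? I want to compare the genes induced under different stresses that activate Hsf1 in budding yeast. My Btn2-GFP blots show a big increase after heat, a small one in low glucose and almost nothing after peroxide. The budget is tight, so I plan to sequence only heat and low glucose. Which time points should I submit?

Settle the list of conditions first, because those blots cannot exclude peroxide. Tagged Btn2 and Hsp26 can respond to heat and starvation while barely noticing peroxide. A synthetic heat shock element (HSE) driving lacZ can catch heat and peroxide but miss starvation. Insisting on both types could leave you sequencing heat alone.

1. Add HSE-lacZ and Hsp26-GFP strains in your background, and work at OD600 0.2-0.8.

2. Run dose and time series with all three reporters. Include 3 mM peroxide for 30 minutes and several hours in 0.05% versus 2% glucose, transferring the mocks as well.

3. Normalize lacZ activity to protein and GFP bands to actin, then divide treated by mock.

4. Keep any stress that reproducibly raises any reporter, and check that mutating that promoter's HSEs removes the rise.

5. Choose sequencing times at and before the protein increase, checking them by RT-qPCR.

These blind spots rest on limited protein data, and other labs report mixed results. Transcripts may behave differently, so let this pilot decide what you pay to sequence.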